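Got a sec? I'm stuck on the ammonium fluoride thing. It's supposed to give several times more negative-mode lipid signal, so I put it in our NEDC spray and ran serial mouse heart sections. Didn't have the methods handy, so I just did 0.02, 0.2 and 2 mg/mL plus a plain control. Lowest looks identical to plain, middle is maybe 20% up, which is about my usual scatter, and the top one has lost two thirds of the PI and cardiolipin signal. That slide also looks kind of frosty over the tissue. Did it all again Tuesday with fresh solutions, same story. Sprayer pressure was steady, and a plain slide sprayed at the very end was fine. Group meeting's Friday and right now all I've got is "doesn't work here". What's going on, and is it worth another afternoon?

Yes, give it one more afternoon. My bet is that your tenfold steps jumped over the useful range. An additive can help over a narrow window and then suppress, and the frosty coating at 2 mg/mL suggests excess salt disrupting crystallisation. Your repeat and final control make bad solutions or sprayer drift unlikely.

Get the methods first and check concentration, solvent and units (yours were about 0.5, 5 and 54 mM). Unless they point elsewhere, run 0, 0.1, 0.2, 0.3, 0.4, 0.55, 0.7 and 1 mg/mL, plus the published dose, with NEDC and spray settings fixed. Use duplicate sections and compare PI and cardiolipin raw intensities and signal-to-noise in matched regions, since TIC normalisation can hide a general gain. Make the stock fresh in plastic, spray with extraction because fluoride is toxic, and flush afterwards.

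Before imaging, check the crystals under a microscope, looking on the tissue because they grow differently on glass. Coarse, uneven crystals suggest you've overshot. Pick a dose with a fine, even coating and a gain beyond your scatter. If two tie, take the lower, since signal can drop steeply past the peak.

If that series is flat too, the benefit probably doesn't carry over to your tissue and conditions, and I'd stay with plain NEDC.

For Friday, you can already say: "No clear gain up to 0.2 mg/mL, reproducible suppression and altered coating at 2, and the gap between is being tested."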